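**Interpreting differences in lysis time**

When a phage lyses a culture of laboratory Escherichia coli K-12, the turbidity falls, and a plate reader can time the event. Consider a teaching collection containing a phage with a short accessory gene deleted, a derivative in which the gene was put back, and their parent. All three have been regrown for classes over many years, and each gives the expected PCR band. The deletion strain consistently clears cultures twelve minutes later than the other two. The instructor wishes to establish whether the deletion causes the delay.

Each of these lysates is the product of repeated bottlenecks. A picked plaque descends from one particle and inherits all its mutations, regrowth introduces more, and labels are occasionally confused. A repaired strain, or rescuant, may consequently have the right allele while differing from its supposed mutant partner by a dozen or more protein-altering changes. PCR at the target cannot see them, and replicate wells all contain them. The shared background must therefore be demonstrated.

The essential first step is to sequence the whole genomes of the three lysates used in the plate reader, keeping further propagation to a minimum. An old sequence of the parent cannot describe today's tubes.

Next, align all reads to a single reference. Search for substitutions, small insertions and deletions, large missing segments and foreign DNA. Confirm where the intended deletion begins and ends, and record any regions, such as tandem repeats, that remain unresolved.

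For every variant, note its coding effect and divide the supporting reads by the total at that site. Values near one indicate fixation, whereas intermediate values suggest a mixture.

Then compare the lysates with one another. The rescuant should carry essentially every near-fixed variant of the mutant outside the repaired region. Numerous private variants cast doubt on its ancestry. Shared changes cannot by themselves explain the delay, but unshared ones might.

If only the deletion distinguishes the mutant from its rescuant or its parent, attribute the delay to the deletion, allowing for effects on overlapping or adjacent genes. Otherwise, remake and resequence the pair from one clone, or ask whether independent deletion mutants lyse late while several intact strains lyse on time. A suspect variant also found in a punctual strain is unlikely to be the sole cause.

Many background changes have no detectable effect, so a mismatch leaves the question open. Until it is settled, report the twelve-minute delay and state that other mutations have not been excluded.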